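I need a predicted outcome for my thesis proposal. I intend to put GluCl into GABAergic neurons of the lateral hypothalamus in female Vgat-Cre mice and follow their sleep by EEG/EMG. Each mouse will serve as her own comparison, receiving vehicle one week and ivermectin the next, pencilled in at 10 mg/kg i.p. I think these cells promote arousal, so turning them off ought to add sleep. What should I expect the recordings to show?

A quick ivermectin-minus-vehicle result would credit these neurons with anything the drug does by itself, and it could even have the wrong sign. In male DAT-Cre mice lacking a functional channel, 10 mg/kg raises wakefulness and cuts NREM and REM sleep. I'm using another sex, line and cell type, so that is a risk I have to check in my own animals.

If it carries over and my hypothesis is right, the drug and the silencing will pull in opposite directions. I could see a small sleep gain and underrate the cells, no change and dismiss them, or a sleep loss and call them sleep-promoting. Using each mouse as her own comparison doesn't separate the two effects, since both arrive with the same injection.

To get an outcome I can predict and interpret, I need to change the plan.

First, I'll prepare Vgat-Cre females with only the β subunit, so that they have no working channel.

Second, I'll screen 5 mg/kg in such females, recording from a full day before dosing. In the DAT-Cre males, that dose leaves control sleep detectably unaltered for 48 hours yet changes sleep when midbrain dopamine neurons carry both subunits. At 2.5 mg/kg, even those with both show no detectable change.

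Third, I'll give β-only and two-subunit females vehicle and then ivermectin, at the same volume and circadian time, and record four days after each.

Fourth, I'll inspect the controls across that whole period. Extra sleep in them could account for some or all of my phenotype, while lost sleep could mask it. If nothing shifts, I'll confirm that the confidence intervals rule out an effect as big as mine.

Finally, I'll subtract the controls' drug-minus-vehicle change from the two-subunit group's and test the group × treatment interaction.

The proposal will specify 5 mg/kg as the starting dose and predict a sleep gain relative to the β-only response.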